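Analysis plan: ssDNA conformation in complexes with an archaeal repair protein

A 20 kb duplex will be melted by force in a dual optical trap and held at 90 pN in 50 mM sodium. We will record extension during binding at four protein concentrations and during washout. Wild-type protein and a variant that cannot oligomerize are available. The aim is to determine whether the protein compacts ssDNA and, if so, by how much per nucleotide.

The primary measure of compaction will come from a true single strand. A melted duplex usually retains its slack complement, and protein that joins the strands spreads the load over both. The resulting recoil can greatly exceed real compaction at high force, and replication cannot distinguish the two.

**Calibration.** We will fit bare ssDNA in our buffer to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), with kT = 4.11 pN·nm. Starting values will be 0.565 nm/nt for contour length L, 0.72 nm for persistence length p and 800 pN for stretch modulus S.

**Load-sharing benchmark.** Complete coupling predicts x(90) − x(45), about 0.61 − 0.56 = 0.05 nm/nt. A matching amplitude will make coupling our working explanation, while a smaller one will leave partial coupling open. Neither will be converted to length absorbed per protein.

**Decisive control.** We will overstretch a construct nicked twice on one strand, releasing the segment between the nicks. Tethers that follow the bare ssDNA model will receive protein at 90 pN in identical buffer. Loss of most of the shortening, at comparable occupancy, will show that it depended on the complement.

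**Occupancy.** Washout will supply koff, and the observed binding rate at concentration c will supply kon = (kobs − koff)/c. The bound fraction is c/(c + koff/kon). The variant will be used if wild-type binding is irreversible, and will also test whether coupling requires oligomers.

**Conformation.** Because tension opposes compaction, single strands will also be measured at 10, 20 and 45 pN. Rapid release curves following equilibration at high force will separate changes in L and p. Fits below about 10 pN will allow for lengthening from disrupted secondary structure.

**Reporting.** Melted-duplex data may contribute rates, but kinetic agreement between substrates will not count as support for their amplitudes. Any coupling will be described as inferred, since these measurements do not observe bridges directly.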